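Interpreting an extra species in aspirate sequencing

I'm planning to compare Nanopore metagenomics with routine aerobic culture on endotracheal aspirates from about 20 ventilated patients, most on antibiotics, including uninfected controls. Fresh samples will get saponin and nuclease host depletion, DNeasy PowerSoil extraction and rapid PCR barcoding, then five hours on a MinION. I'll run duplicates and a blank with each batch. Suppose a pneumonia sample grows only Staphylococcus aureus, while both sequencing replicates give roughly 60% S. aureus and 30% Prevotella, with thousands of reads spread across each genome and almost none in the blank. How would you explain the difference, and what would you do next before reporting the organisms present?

Routine aerobic culture detects organisms that can grow in air, whereas sequencing detects DNA regardless of growth requirements. In your workflow, saponin opens cholesterol-rich host membranes, and the nuclease digests exposed DNA. Most intact bacteria are protected until bead beating, so the reads come mainly from cells that were intact in the aspirate.

Could depletion have distorted the picture? It can remove DNA from fragile or antibiotic-damaged bacteria, with Streptococcus pneumoniae a familiar example, and so shift the percentages. But it cannot create Prevotella DNA. To inflate a trace population to 30%, it would have to destroy nearly all of the competing bacteria, and the only organism that grew, S. aureus, has a tough wall and still dominates the reads. It does not explain this discrepancy.

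The straightforward explanation is that both organisms are present. Prevotella is an obligate anaerobe and would not be expected to grow on your plates, even without antibiotics. Thousands of reads spread across its genome argue against misassignment of a few conserved sequences, while agreement between duplicates and a nearly empty blank make laboratory contamination unlikely. It is a common oral organism and readily reaches the airway in secretions that leak past the tube cuff.

I would report S. aureus as detected by both methods and Prevotella as detected by sequencing only, outside the range of aerobic culture. Give the 60% and 30% as shares of reads, and do not count Prevotella as a sequencing false positive. Anaerobic culture or targeted PCR could provide independent confirmation if your study requires it, but these data already support its presence. For clinical interpretation, compare its abundance with your uninfected controls and review the patient for aspiration, abscess or necrosis. S. aureus remains the likely pathogen, with Prevotella either colonising the airway or contributing to a mixed infection.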